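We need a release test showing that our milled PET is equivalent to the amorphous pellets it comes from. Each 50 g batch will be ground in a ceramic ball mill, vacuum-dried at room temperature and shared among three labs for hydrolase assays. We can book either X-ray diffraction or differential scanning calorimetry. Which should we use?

Best answer: Annealing during drying would be the usual fear, but room temperature is far below PET's glass transition.

The question is what each test can see after mechanical treatment. A method that counts ordered material lumps everything else together, so changes within that remainder pass unnoticed.

In PET the remainder has two parts, and milling can turn the easily digested mobile amorphous fraction into the more resistant rigid amorphous one, probably by frictional heating. A diffraction crystallinity could stay constant while all three labs underrate their enzymes.

Book the calorimeter, and measure the height of the glass-transition step, ΔCp, to which only mobile material contributes. Scan powder and pellets in triplicate from 0 to 300 °C at 10 °C/min, using the first heating and a heat-capacity calibration. The mobile fraction is ΔCp divided by 0.405 J/(g·K), and the rigid fraction is what remains after also subtracting crystallinity. Require all three to match, starting with unvalidated tolerances of three percentage points for crystallinity and five for the others.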